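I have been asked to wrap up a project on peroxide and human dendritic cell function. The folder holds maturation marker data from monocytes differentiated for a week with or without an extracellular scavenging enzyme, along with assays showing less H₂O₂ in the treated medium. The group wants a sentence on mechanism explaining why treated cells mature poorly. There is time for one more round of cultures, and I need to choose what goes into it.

Above all, I must test whether suppressing intracellular oxidants reverses the scavenger's effect. I will split both arms among vehicle, DPI and MitoQ, titrating from 10 µM and 20 nM respectively until the oxidant signal falls without loss of viability. Should CD86 recover, increased oxidants become the likely driver. Should the compounds mimic or worsen the defect, depletion fits better.

Why might an antioxidant undo a scavenger? A week gives cells time to adapt, apparently by making more oxidant themselves. The medium can lose about a third of its peroxide while the signal inside rises by more than half. Nothing in the folder would reveal that.

I will therefore pair Amplex UltraRed and peroxidase on each supernatant with CellROX on its cells. My intracellular measure will be the treated median over the untreated median, donor by donor, each corrected for its own unstained background.

The evidence for such adaptation is slim, so the mechanism sentence waits for these results. It will name no particular oxidant or source, because neither CellROX nor DPI is selective enough.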